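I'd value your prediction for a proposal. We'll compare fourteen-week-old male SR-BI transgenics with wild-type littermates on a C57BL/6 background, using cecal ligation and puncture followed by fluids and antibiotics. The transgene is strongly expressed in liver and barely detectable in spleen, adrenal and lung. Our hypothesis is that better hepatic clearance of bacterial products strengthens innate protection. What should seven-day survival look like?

Reviewers often ask about genetic background, but your inbred littermates take care of that. What catches my attention is that the receptor also removes a useful material from the circulation. An expression survey shows where a gene is active, but it cannot show which tissues lose their supplies as a result. Those tissues may manage everyday demand and then fall behind in a crisis.

Mouse adrenals rely on HDL for stored cholesterol. With liver-directed SR-BI overexpression, those stores can be almost gone before any insult, probably because the liver captures the supply. Corticosterone still rises in sepsis, but expect it to be around 40% below wild-type at 24 hours. I would therefore predict worse survival in your transgenics, though the evidence is thin. You could end up reporting that hepatic SR-BI damages innate immunity when much of the damage is endocrine.

Propose adrenal Oil Red O staining in about five mice per group, and septic corticosterone in about eight. Then assign both genotypes to steroids or vehicle, with about 17 per arm for a large rescue. Immediately after surgery, give 1.6 mg/kg 6α-methylprednisolone plus 40 µg/kg fludrocortisone acetate subcutaneously, in 20 mL/kg saline with 3% dimethyl sulfoxide. Follow with half doses daily for four days.

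Read each steroid arm against vehicle in the same genotype, because treatment can worsen control survival. As steroids also suppress inflammation directly, infer an adrenal contribution only when rescue agrees with the lipid and hormone results.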